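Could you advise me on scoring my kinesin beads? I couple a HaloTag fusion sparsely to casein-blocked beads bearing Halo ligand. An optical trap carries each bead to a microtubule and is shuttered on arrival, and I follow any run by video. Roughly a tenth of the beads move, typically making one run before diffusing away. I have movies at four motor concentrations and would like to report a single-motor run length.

Score every bead that makes a clear, directed run as motile, including those seen to run only once.

Lone events are suspect in force assays, where load can probably tear an adsorbed protein off the blocking layer, leaving a bead that binds once, perhaps too briefly, and never again. Those assays call for ligand-free beads incubated with the fusion and for a repeat requirement. Your trap is shuttered before the run, however, and drag on a small bead at kinesin speeds is negligible. Nothing is pulling the motor off. You see one run because the released bead drifts away, so demanding a second would discard good data.

At each concentration, divide motile beads by beads tested to get f, and check that it follows f = 1 − exp(−ac), where c is concentration and a is fitted. At f = 0.1, about 5% of motile beads should carry several motors. Fit run lengths at that dilution to an exponential, allowing for your shortest detectable run and censoring runs that reach a microtubule end. Report the result as the unloaded run length.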